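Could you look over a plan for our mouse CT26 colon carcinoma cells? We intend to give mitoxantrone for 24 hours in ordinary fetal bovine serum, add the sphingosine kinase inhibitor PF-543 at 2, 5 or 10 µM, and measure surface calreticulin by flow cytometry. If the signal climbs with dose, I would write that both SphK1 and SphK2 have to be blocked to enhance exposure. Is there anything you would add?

Add 100 nM PF-543, and run it in both ordinary and delipidated (lipid-stripped) serum. That dose is selective for SphK1. Your micromolar doses inhibit both isoforms, so they cannot show that both matter.

In human DLD-1 cells in delipidated serum, 100 nM raises the calreticulin induced by ABT-263 plus AZD-5991 by roughly 40%, probably through SphK1 alone. Whether that requires delipidation, or extends to CT26 and mitoxantrone, is unsettled. If your cells respond similarly, you would be crediting SphK2 without cause.

1. After 24 hours in complete medium, rinse and switch to 5% ordinary or delipidated serum from one lot.
2. Adjust mitoxantrone to give similar, submaximal signals in both.
3. Give vehicle, 100 nM or 5 µM PF-543 for 20–24 hours, with and without mitoxantrone.
4. Within each medium, divide the combination signal by the mitoxantrone-only signal.

Keep ordinary serum if 100 nM works there, and switch if only delipidated serum works. If neither does, check the 5 µM control and verify SphK1 inhibition. Then knock down each isoform, and name the one whose loss mimics PF-543 and leaves it little further effect.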